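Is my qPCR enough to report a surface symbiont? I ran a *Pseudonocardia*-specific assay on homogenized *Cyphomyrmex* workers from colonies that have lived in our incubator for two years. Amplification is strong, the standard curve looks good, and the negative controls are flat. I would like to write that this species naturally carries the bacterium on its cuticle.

People usually trust strong amplification with clean controls, but that establishes neither origin nor location. Captive attines can gain *Pseudonocardia* missing in the wild, even though *Acromyrmex* holds onto its own strains. Homogenates, including wild ones, may also contain nearly identical gut *Pseudonocardia*.

Run your assay separately on propleural plates and guts from young workers and foragers preserved at several wild nests. Claim presence only if those plates are consistently positive. If well-sampled wild plates are negative but incubator plates amplify, report probable laboratory acquisition. Until then, the status is unknown.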